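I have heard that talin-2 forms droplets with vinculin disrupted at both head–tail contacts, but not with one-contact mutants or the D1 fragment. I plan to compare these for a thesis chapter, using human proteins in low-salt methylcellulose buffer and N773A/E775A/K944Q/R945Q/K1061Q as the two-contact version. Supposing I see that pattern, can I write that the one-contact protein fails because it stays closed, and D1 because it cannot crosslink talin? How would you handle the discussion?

State firmly that opening vinculin allows talin binding, and that the droplets require this binding. Support it with the five-mutation protein plus A50I, which blocks binding, at matched salt.

Word your two explanations more cautiously. Full-length vinculin probably links talin dimers into a network, which would explain D1's failure. One-contact mutants may remain too closed, but K944Q, R945Q and K1061Q also remove positive charge, which might itself favour condensation. Write that the full-length, five-mutation protein drives condensation in your buffer while the others do not, and present incomplete opening as a possible reason.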